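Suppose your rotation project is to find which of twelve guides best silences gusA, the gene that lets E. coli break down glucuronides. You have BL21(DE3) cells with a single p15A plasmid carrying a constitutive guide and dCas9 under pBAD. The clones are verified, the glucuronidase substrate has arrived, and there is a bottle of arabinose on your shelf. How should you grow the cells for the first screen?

Leave that bottle on the shelf. The standard 0.2% arabinose suppresses gusA by itself, probably through catabolite repression, so poor guides look good. A matched control reveals this but cannot give you back the range. Meanwhile, uninduced pBAD can leak enough dCas9 for roughly hundredfold knockdown. So pilot in LB with 1 mM p-nitrophenyl glucuronide and no added sugar, and divide no-guide activity by guide activity. Leak varies between constructs. Only if every guide is weak should you try very low arabinose doses, keeping those that spare the control.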